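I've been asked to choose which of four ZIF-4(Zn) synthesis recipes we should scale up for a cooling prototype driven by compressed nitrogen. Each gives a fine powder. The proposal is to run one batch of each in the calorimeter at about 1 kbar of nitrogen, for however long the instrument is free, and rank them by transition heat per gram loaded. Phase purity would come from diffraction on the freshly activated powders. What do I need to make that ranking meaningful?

The measurement itself removes most of the signal, and batches end up in different states. Whether trapped nitrogen or damage is responsible, fresh characterization won't describe what I'm ranking. I need matched exposures, with wide ambient scans and diffraction before and after. I'll report heat per total mass and also divide it by f = 1 − dense polymorph fraction − nontransforming framework fraction. Borrowing the last fraction from fresh powder gives a lower bound, provided the fractions don't overlap. The prototype carries all the powder, so I'll rank replicate batches by post-exposure heat per total gram.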